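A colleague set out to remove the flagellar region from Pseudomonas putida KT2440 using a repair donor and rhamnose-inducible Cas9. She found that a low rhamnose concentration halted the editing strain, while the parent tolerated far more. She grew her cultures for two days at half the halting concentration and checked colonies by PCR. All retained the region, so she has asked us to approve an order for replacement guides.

First, expose the existing strains to about five times the halting concentration for one generation, then plate them without rhamnose. Start from washed, uninduced cells, and keep the dose within what the parent tolerates. Her chosen concentration was sensible for sustained growth, but bacteria can recover from a short burst of Cas9 at levels they could never grow under. That extra Cas9 may be what a weak guide needs. Rescue is not assured, so she should compare survival and confirmed deletions against her original condition. The order can wait until then.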